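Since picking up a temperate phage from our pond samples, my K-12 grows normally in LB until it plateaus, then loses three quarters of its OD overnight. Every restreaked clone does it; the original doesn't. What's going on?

Most likely your strain is now a lysogen whose prophage induces in stationary phase without any added inducer, which would explain why every clone inherits it. Less likely, the prophage makes starved cells fragile, or they are clumping.

- Vortex and check by microscopy first. Ghosts and debris mean lysis, while aggregates mean clumping.
- Titre filtered supernatant on the original K-12 before, during and after the drop. A large rise supports induction, whereas flat titres suggest death without infectious phage.
- Compare LB with LB buffered to pH 7 with 100 mM MOPS, since spent LB turns alkaline. Rescue implicates pH.

Meanwhile, harvest and freeze stocks in late exponential phase, and keep the lysogen away from your other strains. Sequence it to identify the prophage, or return to the original for routine work. With the sequence, qPCR a phage gene against a chromosomal one in exponential and overnight whole cultures. A large rise in that ratio alongside falling OD supports induction.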